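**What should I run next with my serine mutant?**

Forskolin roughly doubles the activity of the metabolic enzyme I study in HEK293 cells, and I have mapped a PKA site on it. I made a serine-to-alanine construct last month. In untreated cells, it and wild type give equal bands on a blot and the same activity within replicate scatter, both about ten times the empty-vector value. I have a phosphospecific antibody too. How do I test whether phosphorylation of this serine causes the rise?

**Accepted answer**

Go ahead with your alanine mutant.

This kind of experiment goes wrong when the substitution itself disables the enzyme, because a dead enzyme cannot respond to anything. That reportedly happens with alanine at Ser-505 of phospholipase D1, where glutamine preserves basal activity and makes the informative mutant. The evidence is limited to that site, but it is a reason to build both replacements when neither has been assayed. Your construct already matches wild type in untreated cells, at equal expression and well above background, so you have no need for glutamine.

1. Record the fraction of basal activity retained, (mutant − vector)/(wild type − vector). Yours is about one. That settles the choice of construct before you see its response.

2. Treat cells carrying wild type, the alanine mutant or empty vector with forskolin or vehicle. Run them side by side in several independent transfections, and keep checking that expression matches.

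3. Measure activity and subtract the vector value for the corresponding treatment. Report absolute activities along with fold changes, and compare the two constructs' responses directly.

4. Confirm that forskolin activates PKA in both sets of cells, for example by blotting for another PKA substrate. Use your antibody to show that the site's signal rises on wild type and is lost on the mutant.

5. Add a catalytically inactive construct to show what complete loss of function does to any downstream readout. Your alanine mutant should resemble wild type at rest. A glutamate version may mimic phosphorylation, although failure to do so would not refute your idea.

If the mutant loses the rise and those controls hold, you have good support for phosphorylation of this serine driving activation. If it responds normally, the site is not required under your conditions.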